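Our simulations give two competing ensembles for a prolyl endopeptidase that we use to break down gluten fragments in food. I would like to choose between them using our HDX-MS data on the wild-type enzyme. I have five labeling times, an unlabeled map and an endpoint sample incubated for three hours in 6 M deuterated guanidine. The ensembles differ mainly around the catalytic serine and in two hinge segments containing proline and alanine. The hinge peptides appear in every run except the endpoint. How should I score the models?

The missing hinge peptides contain the residues your enzyme cuts after, and they vanish only after the long unfolding step. That suggests self-digestion, which neither guanidine nor a preference for small substrates rules out. Substituting theoretical maxima would make back-exchange look like protection and could favor the wrong ensemble, so replace the endpoint first.

1. Block folded enzyme with a tight-binding active-site inhibitor. Try a 13-fold molar excess for 30 minutes at 25 °C, and assay for remaining activity.
2. Treat a second portion with solvent only. A covalent inhibitor can remove your catalytic peptide from its expected mass, and this portion supplies it if it survives.
3. Repeat your guanidine incubation and workup on both, with reductant and the labeling deuterium fraction.
4. Compare intensities with the unlabeled map. Recovery only with inhibitor indicates self-cleavage. This check matters because the evidence covers just one enzyme, qualitatively.
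5. Calculate 100 × (labeled − unlabeled)/(endpoint − unlabeled) from the centroids, using inhibited endpoints for the hinges.

Score each ensemble's predicted uptake against those percentages, leaving out peptides that still have no endpoint.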